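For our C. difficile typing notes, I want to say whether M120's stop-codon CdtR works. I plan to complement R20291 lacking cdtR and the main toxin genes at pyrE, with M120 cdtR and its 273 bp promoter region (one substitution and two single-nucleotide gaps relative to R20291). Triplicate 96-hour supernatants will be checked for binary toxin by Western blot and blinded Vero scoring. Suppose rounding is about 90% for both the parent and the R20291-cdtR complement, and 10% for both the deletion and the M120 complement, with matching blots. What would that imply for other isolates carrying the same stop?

Complementation relies on the incoming gene being expressed, and your M120 construct changes the promoter as well as the coding sequence. Those three differences could in principle mimic a dead protein, but they would have to silence it almost completely. The stop is a much likelier cause, since CdtR needs its C-terminal DNA-binding domain and the truncation removes it. Even a weak promoter would not make that protein functional. Putting the stop alone into the R20291 construct would formally settle the attribution.

Extending the result to toxin production relies on something else, namely that other isolates depend on CdtR as R20291 does. That is less safe. M120 belongs to the distant ribotype 078 lineage, whose members can make binary toxin despite truncated cdtR. Your experiment tests their regulator against R20291's toxin promoter, so it doesn't measure their own basal output.

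With the matching blots and successful R20291 complement, you can write that M120 cdtR has no detectable activity in R20291, and that isolates with the same stop are predicted to lack functional CdtR. Don't label them binary-toxin-negative or less virulent on that basis, as their toxin production needs measuring directly.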